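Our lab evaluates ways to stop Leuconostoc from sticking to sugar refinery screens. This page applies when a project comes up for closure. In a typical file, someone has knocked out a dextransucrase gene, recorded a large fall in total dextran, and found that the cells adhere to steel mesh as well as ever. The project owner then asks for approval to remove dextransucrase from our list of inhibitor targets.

Complete these steps before approving.

1. Search the isolate's genome by protein similarity for all glucan-making enzymes, and identify the deleted one. Annotations miss copies, and an enzyme making little of the total dextran could control adhesion.

2. Measure dextran and adhesion in a mutant of each copy, including those with normal dextran. This is the decisive step, because yield does not reveal which copy matters.

3. Combine deletions if every single mutant adheres, since copies can cover for each other.

4. Match passage history and colony variant, because either can shift adhesion.

5. Expose all strains to vehicle or an inhibitor verified on each purified enzyme. Use a dose that spares growth, so that fewer cells are not mistaken for weaker sticking.

6. Fit adhesion = genotype + treatment + genotype × treatment, with Tukey comparisons. The responsible mutant should match the treated parent and fall no further. Exclude an assay floor, which looks the same.

7. Complement that mutant. Experience elsewhere is mixed, so the explanation needs checking in our isolate.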